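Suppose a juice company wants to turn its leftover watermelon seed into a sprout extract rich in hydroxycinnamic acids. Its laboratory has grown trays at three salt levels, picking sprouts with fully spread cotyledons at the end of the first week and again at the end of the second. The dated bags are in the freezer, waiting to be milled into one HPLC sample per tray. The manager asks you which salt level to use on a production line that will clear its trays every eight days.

Assay the two picks separately, and choose the salt level from the early one, because that is all an eight-day line will harvest.

Why not mill them together, when they look the same? Sprouts that arrive at a stage a week apart can differ in phenolics more than your salt levels do, and salt may raise a compound in only one group. Salt also delays sprouts. If the late ones are richer in these acids, simply having more of them makes the blend richer. You would recommend salt for a gain the factory never collects.

So freeze-dry, weigh and extract every bag on its own. For each compound, fit salt, pick and their interaction, treating tray as random. Compare salt levels within the early pick, then multiply its concentration by its dry mass to get yield per tray. Remember that a richer sprout can still come with a smaller crop.

We have only limited evidence for this, and it comes from melon. Your separate assays will tell you about watermelon, and an eight-day run should confirm your choice.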